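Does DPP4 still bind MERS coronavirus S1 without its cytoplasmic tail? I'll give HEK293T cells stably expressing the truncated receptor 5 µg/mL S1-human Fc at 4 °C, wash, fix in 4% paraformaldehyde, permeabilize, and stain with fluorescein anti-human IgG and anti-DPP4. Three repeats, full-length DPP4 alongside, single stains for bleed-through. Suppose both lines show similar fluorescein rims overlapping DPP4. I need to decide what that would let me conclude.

I first ask whether anything besides S1 binding could draw that rim. The Fc tag or anti-human IgG might stick to the cells, equally in both lines. But HEK293T cells lack conventional Fc receptors, and 5 µg/mL followed by washing is a modest exposure. Nonspecific secondary staining after permeabilization would tend to be diffuse, so it is unlikely to produce a clear rim following DPP4. The single stains cover bleed-through.

I also wonder about endogenous full-length DPP4. HEK293T cells have little, and it would have to rival an overexpressed receptor to explain similar rims. Parental cells given S1-Fc would document both backgrounds, though I expect them to be dim.

The order of steps helps, too. S1 meets intact, cold cells and is washed off before permeabilization, so it reports surface binding. DPP4's tail is only about six residues long, across the membrane from the propeller domain that S1 recognizes, so retained binding makes structural sense.

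I would conclude that tailless DPP4 reaches the surface and still binds MERS S1, meaning that the tail is dispensable for binding. Similar rims at one concentration would not establish equal affinity, and this assay does not address internalization or entry.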